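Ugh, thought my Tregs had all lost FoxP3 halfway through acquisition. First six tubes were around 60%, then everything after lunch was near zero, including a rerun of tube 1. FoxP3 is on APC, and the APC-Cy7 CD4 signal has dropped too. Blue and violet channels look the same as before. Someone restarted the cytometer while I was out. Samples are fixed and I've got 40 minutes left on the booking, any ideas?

It looks like the red laser didn't come back properly after the restart. APC and APC-Cy7 both depend on it, and tube 1 has changed too, so your Tregs are very probably fine. Take the sample off to save it, and message the core staff now.

Spend two minutes running QC or rainbow beads, or an APC single stain, with all the red detectors displayed against time. If they are all flat, check that the red laser is enabled and showing power in the software or its separate controller. Switch it on if needed and allow 10 to 15 minutes to warm up. If it won't fire, try one proper restart, provided your facility allows it.

If the laser is on, suspect the laser delay, as the wrong timing can wipe out one laser's signals. Check that the sheath tank is filled, sealed and pressurised, clear any air from the filter, and prime. Then rerun the instrument QC, which resets the delay on many machines. Weak or fluctuating bead signals would fit this.

The other possibility is that the restart loaded different settings. Compare the red detector voltages and configuration with a morning file and restore anything that differs. It only takes a minute, so do it while the beads run.

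Once the beads look right, rerun tube 1. If it is back at about 60% with similar APC and CD4 intensities, carry on, most important tubes first, and repeat everything acquired after lunch. Turning up the voltage to rescue a missing signal won't give you usable data.

If it isn't fixed in 15 minutes, stop and rebook. Keep the samples in staining buffer at 4°C in the dark, washing out any remaining fixative, and aim for tomorrow because APC-Cy7 degrades with storage. Another cytometer with suitable lasers would also do. Either way, take your single stains, redo compensation and run the whole set together, including the first six.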